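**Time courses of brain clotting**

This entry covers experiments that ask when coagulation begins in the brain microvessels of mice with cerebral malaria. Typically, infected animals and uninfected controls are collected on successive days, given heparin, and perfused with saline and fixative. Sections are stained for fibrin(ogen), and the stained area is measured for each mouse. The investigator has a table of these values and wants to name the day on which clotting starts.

Every brain in that table was flushed before it was measured. Early coagula drift, attach loosely and dissolve, so flushing probably removes them, and heparin suppresses clotting itself. The sections date stable deposition, which may come days after onset. Identically perfused controls cannot reveal the loss.

1. Image living infected and uninfected mice at the earliest time points, without heparin. This matters most, because nothing has been washed away.
2. Give 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours beforehand to label coagula. Give 2% Evans blue (4 mL/kg intraperitoneally) to show plasma.
3. Thin the skull under anaesthesia, pausing and irrigating to prevent heat injury.
4. Take two-photon stacks at four to six sites. Record 15–45-minute time series, since snapshots miss brief events.
5. Score moving coagula and stationary occlusions separately. Aggregates are bright against dim flowing fibrinogen. Note dark segments without flow, which may hold unlabelled clots.
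6. Perfuse and stain the same brains to learn whether sections miss what you saw alive.
7. If you cannot image, add unperfused mice at every time point. Decapitate under deep anaesthesia, promptly remove and halve the brain, and immerse it in cold 4% paraformaldehyde for about 24 hours before cryoprotection. Retained plasma stains too, so count discrete aggregates confirmed by fibrin-specific or platelet staining. Set thresholds on unperfused, uninfected brains with the same fixation delay to allow for post-mortem clotting.
8. Compare each preparation with its own controls, using animals as replicates. Report first coagula and first perfusion-resistant deposits separately. If the first sample is positive, sample earlier.

The evidence is limited, and washout has not been tested directly. Clot turnover or low power could also explain negative sections, although an early excess found only without perfusion suggests washout. Pilot the immersion method, and keep sections for regions below the superficial cortex.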